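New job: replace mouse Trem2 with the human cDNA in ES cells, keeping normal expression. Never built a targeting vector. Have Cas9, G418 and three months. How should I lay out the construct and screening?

I'd keep mouse exon 1 and intron 1, then replace exon 2 through the stop codon with the matching human cDNA, in frame. This preserves the promoter, splicing and mouse 3' UTR, and the mouse residues leave with the signal peptide.

- Have the vector synthesised with 1 kb arms and floxed PGK-neo-polyA after the human stop. Neo needs its own promoter because Trem2 is essentially silent in ES cells.
- Cut at both ends of the replaced region, with neither guide site intact in the donor.
- Transfect a million cells with about 2 µg each of circular donor and Cas9/guide plasmid. Start G418 at around 200 µg/ml after 24 to 48 hours, on resistant feeders if used.
- Pick 96 to 192 colonies around day 8 and freeze a replica plate. PCR both junctions from outside the arms, sequence, and check copy number and the second allele, which may carry a deletion.
- Remove neo with transient Cre, since its promoter may suppress Trem2 or disturb its neighbours even in a correctly targeted clone, then karyotype three clones.

Allow a month each for building, targeting and excision. Checking expression against wild type requires differentiated macrophages or microglia, probably in month four. Use neo-free clones and measure the TREM2 protein itself. A cDNA can't guarantee normal levels, so if expression is low or human splice isoforms matter, use the human genomic sequence, which is only about 5 kb.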